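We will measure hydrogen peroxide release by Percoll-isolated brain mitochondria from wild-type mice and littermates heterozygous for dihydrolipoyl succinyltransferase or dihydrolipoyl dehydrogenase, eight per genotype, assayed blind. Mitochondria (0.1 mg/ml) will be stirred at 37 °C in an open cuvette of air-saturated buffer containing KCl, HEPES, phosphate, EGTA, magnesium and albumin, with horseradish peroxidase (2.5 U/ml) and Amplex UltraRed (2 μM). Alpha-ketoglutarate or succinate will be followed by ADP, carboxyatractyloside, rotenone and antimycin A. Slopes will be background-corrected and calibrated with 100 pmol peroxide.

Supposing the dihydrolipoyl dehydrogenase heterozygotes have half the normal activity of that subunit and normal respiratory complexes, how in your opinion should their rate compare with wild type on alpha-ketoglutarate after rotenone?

Let's start with where the electrons go. Alpha-ketoglutarate dehydrogenase passes them through the dihydrolipoyl dehydrogenase flavin to NAD+. Rotenone blocks NADH oxidation, so NAD+ becomes scarce and that reduced flavin leaks more readily to oxygen. Halving the subunit should reduce this source. Complex I's flavin also leaks, but even a weakened dehydrogenase should keep NADH high once its exit is blocked, so that contribution should be similar between genotypes.

Could the buffer hide the difference? EGTA removes calcium, which normally increases the enzyme's affinity for alpha-ketoglutarate, but millimolar substrate, phosphate and the added ADP largely compensate. Albumin binds some rotenone, but it would have to leave substantial electron flow through complex I to matter, which is unlikely at the usual micromolar dose.

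Then we have the probe. At 2 μM, Amplex UltraRed can report only about 2 nmol of peroxide per millilitre. At a rough 0.2 to 1 nmol/min/mg, we would use 0.02 to 0.1 nmol per millilitre each minute. A few minutes per addition should usually leave enough, but a long run could flatten the faster wild-type trace first. A peroxide spike at the end would check that the response is intact.

We should therefore expect rotenone to raise release in both genotypes, with the heterozygotes remaining below wild type. The reduction will probably be less than half, roughly 20 to 40%, because complex I still contributes and the subunit's activity need not translate proportionally into peroxide output.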